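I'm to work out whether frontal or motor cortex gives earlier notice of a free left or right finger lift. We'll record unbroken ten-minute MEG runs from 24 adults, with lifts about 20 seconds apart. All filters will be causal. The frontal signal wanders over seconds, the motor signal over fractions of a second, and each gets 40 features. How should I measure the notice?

Most people would worry about filtering smearing the movement backward, but causal filters can't do that.

What bothers me is ranking two things that differ in a second property, which might lift the score unaided. Immune cells can swallow more of a mutant bacterium than of its parent, and the extra load probably makes a weaker stimulant look just as potent.

My extra load is frontal sluggishness. Looking back from each lift, I'd find the slower signal separable for longer, and might announce that frontal cortex decides first. In models, such alignment gives a long ramp with no forecasting ability, and the apparent lead just reflects relaxation time. A permutation test would pass it.

So my main analysis will use evenly spaced, past-only windows throughout the waits, labelled left, right or nothing at several horizons and scored on held-out runs at natural frequencies. I'll also estimate each region's relaxation time from its state transitions, simulate those dynamics with lifts released by an independent random gate, and compare ramps. These steps are unvalidated on recordings, and I'll claim notice only at horizons where the forward test succeeds.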